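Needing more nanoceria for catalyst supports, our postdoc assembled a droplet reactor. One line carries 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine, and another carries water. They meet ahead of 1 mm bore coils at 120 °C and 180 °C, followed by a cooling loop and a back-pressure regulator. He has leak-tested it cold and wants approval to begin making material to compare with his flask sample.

Standard practice is to pressurize water so that it stays liquid in hot coils, but here that may discard the very thing that prevents clogging. Boiling water seems to shove the organic droplets down the channel, and the high-boiling droplets carry on reacting. This explanation is inferred, and pressurized running has not been characterized, so the open design should be tried first.

We recommend taking off the regulator and anchoring the outlet in a vented flask behind a fume hood shield. He should also resist turning down the water to calm the sputtering, since precursor on its own plugs the line. Suitable settings are 1.5 mL/min of water and 2 mL/min of precursor, meeting at room temperature, with 3 m of tubing for each hot stage and for cooling.

A tracer will give the true transit time, which steam makes impossible to calculate from pump rates. Matching yields from timed fractions will show that operation is steady. Under the microscope, he should look for separate, uniform single crystals shaped like his flask product, though nearer 6 nm than 3 nm.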